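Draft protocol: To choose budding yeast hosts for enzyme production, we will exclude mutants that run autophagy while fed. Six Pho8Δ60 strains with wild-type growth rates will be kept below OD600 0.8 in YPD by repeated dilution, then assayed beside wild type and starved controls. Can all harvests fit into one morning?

Comments: Nutrient exhaustion is the obvious concern, but repeated dilution prevents it. The timetable, though, assumes that one reading of a level reveals its supply, when continual loss keeps levels low. Similarly, lymph node counts can understate T cell proliferation, probably because divided cells leave some nodes sooner than others.

Here growth spreads activated reporter among descendants, so an unsuitable host could pass. Constitutive autophagy can be invisible in YPD, probably for this reason, despite matched growth and successful starvation controls. Book a full day:

1. Sample and split three cultures per strain at OD600 0.3.
2. Halt division in one half with fresh 200 mM hydroxyurea.
3. Harvest at four and eight hours, checking Sch9 phosphorylation to verify that TORC1 stays active.
4. Exclude mutants whose protein-normalized activity rises, provided that treated wild type holds steady.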